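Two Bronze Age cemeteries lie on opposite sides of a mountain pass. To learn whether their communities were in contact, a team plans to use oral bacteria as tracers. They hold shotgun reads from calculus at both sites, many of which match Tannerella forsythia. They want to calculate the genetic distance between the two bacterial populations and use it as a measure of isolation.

Ordinarily one maps to *T. forsythia* and counts differences, but that assumes every mapped read belongs to it. Ancient calculus often contributes *Candidatus* Tannerella abscondita, which also aligns and, lacking prtH and forsylisin, looks like a forerunner of more virulent strains.

Suppose one species dominates each sample, and the sister species dominates fractions p and q at the two sites. A pair drawn across sites compares different species with probability

m = p(1 − q) + q(1 − p).

If w is the distance within species and b the distance between them, the expected distance is

D = (1 − m)w + mb.

Only w bears on contact. Since b is much larger, even modest m can dominate D, and deeper sequencing leaves m unchanged.

We therefore need m = 0, which requires labels independent of the reference. Assemble and bin samples individually, de novo. Cluster adequate bins (at least 50% complete, under 10% contamination) with genus-wide genomes at 95% average nucleotide identity, and confirm the clades. Then map competitively, exclude mixtures, and compute distances within each species.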